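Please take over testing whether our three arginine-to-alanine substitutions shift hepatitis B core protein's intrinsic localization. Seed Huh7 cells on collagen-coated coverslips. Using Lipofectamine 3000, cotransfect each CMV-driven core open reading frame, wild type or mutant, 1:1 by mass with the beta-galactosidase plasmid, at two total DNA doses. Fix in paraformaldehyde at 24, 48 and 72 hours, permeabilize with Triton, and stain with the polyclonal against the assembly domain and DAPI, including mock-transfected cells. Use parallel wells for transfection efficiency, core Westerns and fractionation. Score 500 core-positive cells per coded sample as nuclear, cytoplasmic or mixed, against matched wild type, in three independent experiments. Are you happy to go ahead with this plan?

Transient transfection reports localization well when a protein behaves much the same at any abundance and the antibody sees every variant equally. Core needs a closer look, because it assembles into capsids as its concentration rises, and its arginine-rich tail both binds RNA and carries trafficking signals. A mutant that merely accumulates more slowly could therefore appear to be targeted differently. However, we have two DNA doses, three time points and parallel Westerns, so we can see whether a shift follows abundance or persists across conditions.

Could the substitutions change detection instead? That would be a serious worry with an antibody against the tail or a capsid-specific monoclonal. Assuming our substitutions lie in the tail, a polyclonal against the assembly domain should recognize all the variants. Assembly might still mask some epitopes in fixed cells, but fractionation followed by denaturing Westerns gives us a check that does not depend on their exposure. Conversely, imaging would help reveal nuclear leakage during fractionation.

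We should also consider what the construct leaves out. Without polymerase, pregenomic RNA and envelope proteins, core will not undergo normal maturation and envelopment. That limits claims about infection, but it suits a question about intrinsic localization and avoids effects on overlapping viral reading frames. Huh7 division can also redistribute core when the nuclear envelope breaks down, though matched wild type experiences the same growth conditions at each time. Any competition from the beta-galactosidase plasmid is likewise shared at a fixed ratio.

I am happy to go ahead as planned. I am fairly confident that the main risks, expression level and unequal detection, are already covered, and that a consistent shift would reflect how these substitutions affect core expressed on its own in Huh7 cells.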